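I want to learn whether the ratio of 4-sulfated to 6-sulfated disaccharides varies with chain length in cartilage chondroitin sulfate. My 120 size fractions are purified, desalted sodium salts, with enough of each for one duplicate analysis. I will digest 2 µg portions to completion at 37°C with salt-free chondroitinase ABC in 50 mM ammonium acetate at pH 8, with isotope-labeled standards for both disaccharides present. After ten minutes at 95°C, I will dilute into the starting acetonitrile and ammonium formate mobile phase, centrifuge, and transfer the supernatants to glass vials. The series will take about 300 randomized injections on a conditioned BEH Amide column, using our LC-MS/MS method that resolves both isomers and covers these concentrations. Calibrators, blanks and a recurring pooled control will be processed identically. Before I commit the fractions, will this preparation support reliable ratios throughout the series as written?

With no material for a repeat, my main concern is anything that would shift one isomer relative to the other. Unequal digestion could do that, especially if it varied with chain length, but these digests go to completion, and chondroitinase ABC releases both disaccharides. Ten minutes at 95°C in mildly alkaline buffer might cause a little degradation. Each labeled standard is already present by then, however, and should be lost in the same proportion as its analyte.

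Will anything accumulate over 300 injections? Nonvolatile salt can disturb retention on an amide column and foul the source, but my fractions are desalted, the enzyme is salt-free and ammonium acetate is volatile. Two micrograms of chondroitin sulfate is about four nanomoles of disaccharide, bringing roughly eight nanomoles of sodium, of which I inject only a part. That is a very small load. Heating, acetonitrile and centrifugation should also remove most of the enzyme.

The disaccharides are very polar, so some could be lost with the pellet in acetonitrile. At these small amounts, in the mobile phase the method already uses, I expect them to stay dissolved, and the standards would track any modest loss. Matching that solvent also protects peak shape and the separation of the isomers. Glass has little attraction for these anions, and any signal diverted into adducts by leached sodium would be shared by the corresponding standard.

Some drift in sensitivity is likely over so long a run. Each isomer is measured against its own standard, though, and randomization keeps residual drift from masquerading as a trend with chain length. The column is conditioned, the concentrations are within range, and the blanks and recurring pool will show carryover or declining precision if either develops.

I cannot exclude an instrument fault, but I see nothing in the preparation likely to bias the ratios, and an extra cleanup would add its own opportunity for loss. I am confident enough to commit the fractions and run the series as written.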